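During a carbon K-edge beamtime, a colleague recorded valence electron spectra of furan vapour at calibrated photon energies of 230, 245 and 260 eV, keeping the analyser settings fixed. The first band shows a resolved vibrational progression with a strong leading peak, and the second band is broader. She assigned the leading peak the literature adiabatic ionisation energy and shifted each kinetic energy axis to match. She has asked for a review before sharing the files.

Her choice of reference is sound. A first-band origin becomes doubtful when the photon energy excites a core resonance. Nuclear motion in the core-excited state then redistributes vibrational intensity, and an excited level can be mistaken for the origin. In that case, one calibrates on the band whose envelope changes least.

Her highest photon energy, however, is 260 eV, about 25 eV below furan's first carbon 1s resonance and far below the oxygen edge. These are direct photoelectron spectra, with no core-excited intermediate to reshape the bands. The sharp, accurately known origin is the right anchor, and switching to the broader band would only cost precision.

The usual procedure applies.

1. Locate the origin in each spectrum by fitting the first band's progression. The known direct vibrational spacings are suitable here. Call the origin's measured kinetic energy KE_ref.
2. Take the literature adiabatic ionisation energy as BE_ref. It belongs to the origin line itself, so do not attach it to the centre of the whole band.
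3. Calculate Δ = (hν − BE_ref) − KE_ref separately for each spectrum, using its calibrated photon energy.
4. Add Δ to the whole kinetic energy axis of that spectrum. If binding energies are wanted, subtract the corrected kinetic energies from hν.
5. Compare the three corrections. With fixed analyser settings they should be similar, and the second band should land at the same binding energy each time, within the measurement precision. A disagreement would suggest an ordinary instrumental cause, such as drifting potentials or an error in a photon energy.
6. Quote an uncertainty that combines the photon energy calibration, the fitted peak position and the precision of the literature value.

She has already made the assignment and applied the shifts. Once she has noted the routine consistency check and the uncertainty, she can share the files with the calibration as it stands.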